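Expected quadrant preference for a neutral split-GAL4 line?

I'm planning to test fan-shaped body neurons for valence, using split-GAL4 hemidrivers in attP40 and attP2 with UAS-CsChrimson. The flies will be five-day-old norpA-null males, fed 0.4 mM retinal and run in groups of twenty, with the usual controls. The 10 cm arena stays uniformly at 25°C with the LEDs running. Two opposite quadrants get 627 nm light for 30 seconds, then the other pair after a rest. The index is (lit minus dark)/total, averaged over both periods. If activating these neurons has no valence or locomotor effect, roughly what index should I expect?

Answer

With the targeted neurons doing nothing, a preference needs some other way for the flies to tell lit from dark. Vision is the obvious one, since ordinary flies can see bright 627 nm light through the tail of their rhodopsin sensitivity. Yours lack the phospholipase C on which normal phototransduction depends, however. A norpA null does retain some light sensing, but cryptochrome responds to blue and ultraviolet, and the residual rhodopsin signalling that can help set the clock is a poor candidate for steering across a red boundary within 30 seconds.

Blind flies can still follow warmth, which would matter if the LEDs heated the floor. You say the arena remains uniformly at 25°C while they run, so there is no useful gradient. Fixed attractions such as tilt, odour or a cluster of males in one spot should largely cancel, because each pair of quadrants takes a turn being lit and you average the two periods.

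The transgenes deserve a thought too. The attP40 site is not entirely inert, particularly when homozygous, but a general effect on vigour or wiring would not tell a fly where the light is. CsChrimson can also leak slightly without a driver, and retinal feeding would make any stray channel functional. To shift the index, though, it would have to reach effective levels in cells that alter turning or speed. Nothing you describe suggests that, and the usual empty-driver or effector-only control already covers it. Retinal itself cannot restore sight, because the block lies downstream of the pigment.

Expect an index of about zero, and I am quite confident of that for the mean. Individual groups will scatter, since twenty independent flies give a standard deviation of roughly 0.22 for a single snapshot, somewhat less after averaging frames and periods. An occasional run at plus or minus 0.2 is thus entirely compatible with a neutral line.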